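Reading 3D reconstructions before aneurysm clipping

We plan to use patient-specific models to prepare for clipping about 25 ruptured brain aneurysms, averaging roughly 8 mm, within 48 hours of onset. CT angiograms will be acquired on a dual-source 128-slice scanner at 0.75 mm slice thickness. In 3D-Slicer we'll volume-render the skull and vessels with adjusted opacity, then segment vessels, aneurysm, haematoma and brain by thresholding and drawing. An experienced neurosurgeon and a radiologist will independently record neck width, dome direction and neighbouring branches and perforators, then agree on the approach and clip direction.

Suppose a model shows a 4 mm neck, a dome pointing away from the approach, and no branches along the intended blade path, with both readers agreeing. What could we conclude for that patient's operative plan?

The model begins as iodine in flowing blood, so it represents the opacified lumen. Wall, thrombus and poorly filled vessels are left behind at the outset. The scanner then averages that signal over a volume set by the 0.75 mm slices and its in-plane blur. An 8 mm sac and the major branches survive this well. Perforators, often roughly 0.1 to 0.5 mm across, occupy only part of that volume, and their signal is diluted towards that of their surroundings. Fresh subarachnoid blood reduces the contrast further.

Thresholding and opacity adjustment next discard faint voxels, and manual drawing cannot restore a vessel that the scan never resolved. Both readers then inspect the same depleted data. They would agree on a clear blade path whether it was empty or crossed by a small perforator. This is a substantial risk, because such vessels commonly lie beside or behind necks at the anterior communicating artery, carotid terminus and basilar tip, and occluding just one can cause a disabling infarct.

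The same blurring and threshold choice also affect the neck measurement, probably by roughly 0.5 to 1 mm. That could alter the clip length selected, but is unlikely to change the approach or reverse the apparent dome direction.

The model therefore supports a luminal neck of about 4 mm, the dome orientation, the chosen approach and a provisional clip direction. It does not establish that the blade path is free of branches, and the record should read "no large branch seen; perforators not assessable". Source images should be reviewed, with rotational catheter angiography if it would alter the plan, although that also misses the smallest vessels. The final trajectory must depend on direct inspection around and behind the neck, with alternative clips ready and patency checked after clipping by indocyanine green angiography and micro-Doppler, supported by evoked potentials where appropriate.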